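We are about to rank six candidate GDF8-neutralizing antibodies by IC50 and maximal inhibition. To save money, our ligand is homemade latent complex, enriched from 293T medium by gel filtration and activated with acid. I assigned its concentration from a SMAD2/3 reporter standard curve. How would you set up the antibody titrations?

Establish your ligand dose first. Acid can unmask unrelated activity that your curve counts as GDF8, making even a perfect antibody appear incomplete.

Assay non-saturating dilutions with and without the selective antagonist GASP1 at 100 nM, verifying complete blockade of comparable mature GDF8. Convert to concentrations, subtract, and scale by dilution. Check that the remainder resembles matched, acid-treated empty-vector material, and that cells expressing the protease TLL2 give GASP1-sensitive signal without acid.

Then titrate antibodies against one fixed GASP1-sensitive dose, taking the GASP1 wells as full inhibition. Purify further if background dominates.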